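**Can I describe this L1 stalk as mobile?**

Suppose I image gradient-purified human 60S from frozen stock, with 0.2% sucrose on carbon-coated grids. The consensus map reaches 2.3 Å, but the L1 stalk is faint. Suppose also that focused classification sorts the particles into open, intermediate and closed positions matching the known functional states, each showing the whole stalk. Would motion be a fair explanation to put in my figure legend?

Yes. Faint density alone would not justify it, because frozen large subunits prepared with little sucrose can lose peripheral rRNA order while the core stays sharp. If you had only the consensus map, I would suggest comparing it with a preparation that retained sucrose.

Your classes, though, recover the intact stalk in distinct functional positions. That is the evidence needed to read weak density as movement, and averaging those positions explains the faint consensus. Show the classes, call the stalk mobile and keep your preparation.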